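Following NADH consumption is meant to tell an enzymologist how active respiratory complex I is. But preparations from the yeast Yarrowia can carry a second enzyme that consumes NADH too, making dead mutants look alive. An enzyme-free blank misses it, whereas a substrate that only complex I uses excludes it. I take from this that an unwanted contributor can arrive with the sample itself.

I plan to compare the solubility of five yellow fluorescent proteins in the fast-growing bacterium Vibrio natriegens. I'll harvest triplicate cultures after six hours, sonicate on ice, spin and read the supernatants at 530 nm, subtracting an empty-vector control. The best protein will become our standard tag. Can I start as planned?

My signal likewise has two possible sources, and a blank lacking both cannot remove the unwanted one. Dissolved protein corresponds to complex I, suspended aggregate to the second enzyme, and my empty vector to the blank. The least soluble candidate would have most to gain, and I might adopt it.

I have no selective substrate to switch to, because fluorescent proteins can be bright even when aggregated. I have to keep the two forms apart physically. In E. coli, sonication can send aggregates into the supernatant, probably by breaking them up. Results vary among labs even there, so in Vibrio this is only a suspicion.

I'll first split cultures, including an mEGFP control. One half gets sonicated. The other gets only mild detergent: 4 mL of B-PER per gram, rocked for 15 minutes. After 10 minutes above 20,000 × g, I'll read supernatants and equal-volume resuspended pellets. If mEGFP extracts poorly, I'll improve lysis throughout with a freeze-thaw. Once it extracts fully both ways, I'll flag candidates that need sonication and rank by the fraction extracted in detergent.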